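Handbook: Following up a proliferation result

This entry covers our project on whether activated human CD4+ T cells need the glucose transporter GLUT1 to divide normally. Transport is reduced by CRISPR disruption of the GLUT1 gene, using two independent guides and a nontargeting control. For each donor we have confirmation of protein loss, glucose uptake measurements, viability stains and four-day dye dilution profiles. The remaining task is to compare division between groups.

Comparing transport-blocked cells directly with controls can mislead when a drug supplies the block. WZB117 may impair respiration from 1 µM while abolishing glycolysis only around 100 µM, potentially leaving no selective dose. Evidence conflicts, so drug users should titrate against both pathways themselves.

1. Proceed with the ordinary comparison here, because gene disruption involves no inhibitor that could act off-target.
2. Compare live-cell division indices within donors, since baseline proliferation varies.
3. Report a GLUT1 contribution if both guides reduce division, because agreement argues against an editing artifact.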